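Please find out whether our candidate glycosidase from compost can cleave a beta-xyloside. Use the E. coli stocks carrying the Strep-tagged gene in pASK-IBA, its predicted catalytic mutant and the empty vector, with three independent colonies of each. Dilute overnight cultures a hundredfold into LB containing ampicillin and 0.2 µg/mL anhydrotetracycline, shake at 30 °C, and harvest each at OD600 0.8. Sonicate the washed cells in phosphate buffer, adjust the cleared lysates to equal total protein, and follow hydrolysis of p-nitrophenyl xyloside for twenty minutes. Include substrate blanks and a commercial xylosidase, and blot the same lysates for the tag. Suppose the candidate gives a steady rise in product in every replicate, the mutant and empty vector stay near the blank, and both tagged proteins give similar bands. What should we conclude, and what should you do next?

I would have product accumulating in three independent candidate lysates and almost none with the mutant or empty vector, so I need to ask whether anything else in those tubes could produce that pattern. The lysate brings host glycosidases and some light scattering, but both are present in the controls at equal total protein. Spontaneous breakdown of the substrate is covered by the blank.

Anhydrotetracycline is present from dilution, so the cells bear the expression burden throughout growth, which could alter their own enzyme levels. However, all cultures receive it, all are harvested at the same density, and the mutant makes a similar amount of nearly identical protein. A stress response peculiar to the candidate seems very unlikely. Ampicillin and colored medium components are shared and mostly washed away. Because I am blotting the cleared lysates, the similar bands also show that the mutant was not simply lost in the pellet. It could be subtly misfolded, which limits what I can say about that residue but leaves the candidate's activity standing.

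Phosphate sets the pH and hence how much nitrophenol is yellow, but that affects sensitivity equally across tubes, and I have a clear signal. It could also serve as a reactant if the enzyme were a phosphorylase. I think that is unlikely, and the xyloside bond would be cleaved either way. The nitrophenyl group matters more to my wording, because as well as reporting cleavage it is a much better leaving group than a sugar. Activity here may therefore not extend to natural xylosides.

I would conclude with good confidence that the candidate cleaves p-nitrophenyl beta-xyloside and that activity depends on the predicted catalytic residue. The experiment needs no additions, so I would report that answer and move on to Strep-tag purification, measuring kinetics and trying xylobiose to learn whether this is the enzyme's main activity.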